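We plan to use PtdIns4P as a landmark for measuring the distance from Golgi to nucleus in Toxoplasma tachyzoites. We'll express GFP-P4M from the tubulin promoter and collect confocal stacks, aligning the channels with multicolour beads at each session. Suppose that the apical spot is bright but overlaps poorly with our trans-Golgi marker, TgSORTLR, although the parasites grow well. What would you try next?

Most people would suspect an offset between colour channels, but your bead alignment already deals with that.

I would look at the landmark itself, which you obtain by attaching a great deal of protein to an active part of a living cell. When measuring involves intervening, you get the properties of the system under that intervention. Cardiac researchers meet this when they pace heart cells to compare them fairly, and the pacing can conceal an inherited difference in the length of each electrical beat.

Your intervention is P4M, and it happens to add a feature where pacing hides one. At high expression it induces a cluster of undersized vesicles loaded with dense granule cargo, probably because it sequesters PtdIns4P and stalls granule maturation. Growth carries on normally. The poor overlap would then be accurate, and you would be measuring the distance to an object of your own making.

Next, stain for the cargo protein GRA3 in your P4M parasites, in probe-free ones and in those expressing non-binding P4M K568A. From that channel, score granules as dispersed, clustered or absent in at least 50 vacuoles in each of three replicates. An induced spot should coincide with a cargo cluster that is rare in both controls. Then switch to the weaker binder GOLPH3, or to dim P4M cells, and measure distances only at brightnesses where GRA3 looks as it does without probe.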